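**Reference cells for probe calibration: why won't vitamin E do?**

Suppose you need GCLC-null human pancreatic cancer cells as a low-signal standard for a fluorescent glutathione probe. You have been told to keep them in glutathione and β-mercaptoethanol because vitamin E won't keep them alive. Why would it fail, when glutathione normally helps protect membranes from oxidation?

Vitamin E blocks ferroptosis, which contributes nothing detectable to these cells' death. Unsupplemented, most die within four days. About half of that depends on caspases, and the rest is unexplained. Results differ between labs, so compare propidium iodide staining 72–96 hours after supplement withdrawal, with and without 10 µM vitamin E, alongside an xCT knockout control. Expect only the control to be rescued. Then keep your standard in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, which largely prevents death while leaving intracellular glutathione depleted.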